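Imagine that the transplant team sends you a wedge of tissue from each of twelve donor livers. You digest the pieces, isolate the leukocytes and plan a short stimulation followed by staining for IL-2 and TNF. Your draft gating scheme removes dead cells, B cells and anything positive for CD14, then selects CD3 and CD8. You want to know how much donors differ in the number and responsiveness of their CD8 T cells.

That scheme may throw away your best responders. Some liver CD8 T cells wear CD14, apparently borrowed from myeloid cells, and they are unusually good at making cytokines. You might lose a few percent from one donor and almost half from another, distorting the very differences you came to measure.

So give CD14 its own colour. Remove monocytes using scatter, tight singlet gates and CD3, count all the CD8 cells, and then split them by CD14 against a fluorescence-minus-one control. Report the total and both subsets. Findings are mixed across labs, so check the fraction in your own freshly stained cells.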